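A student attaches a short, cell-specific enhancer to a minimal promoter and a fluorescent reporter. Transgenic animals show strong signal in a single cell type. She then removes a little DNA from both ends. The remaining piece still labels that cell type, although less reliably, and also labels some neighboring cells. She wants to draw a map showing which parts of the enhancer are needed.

**Question 1. Can she mark the ends as unnecessary?**

No. She has shown only that the core is active in isolation. Its wider pattern suggests broad activity that happens to include the target. The same core could be completely silent between mutated ends, where spacing and junctions differ.

**Question 2. Which constructs would test the ends properly?**

Starting from the shortest fragment that remains specific, she should delete the left end, the right end and both. She should then make three matching substitutions that preserve length. Each needs several independent lines with a transformation marker, compared with the intact fragment and scored separately for target and other cells.

**Question 3. If the substitutions abolish expression, should she blame an accidental repressor site?**

She should not assume so, especially if two nonoverlapping replacements each cause silence. A second replacement sequence and intermediate native truncations will help her check. How often the two tests disagree is unknown, so her map should state which alteration supports each claim and apply only to the reporter contexts tested.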